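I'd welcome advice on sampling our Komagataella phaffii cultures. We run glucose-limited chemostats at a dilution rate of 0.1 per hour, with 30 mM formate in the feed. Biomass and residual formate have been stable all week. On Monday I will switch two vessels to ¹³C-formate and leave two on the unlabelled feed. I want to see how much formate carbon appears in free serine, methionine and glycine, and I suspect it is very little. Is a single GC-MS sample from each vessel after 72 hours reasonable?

Yes, keep the 72-hour sample. Late sampling is a concern when non-growing cells depend on formate alone, because they probably starve and dilute their free pools with old biomass carbon. Yours are growing on a continuous supply of glucose, so enrichment should approach a plateau and stay there. Three days gives about seven volume changes, comfortably beyond the usual five.

Keep the feed concentrations unchanged at the switch, and confirm steady state from your routine readings. Sample all four vessels into 60% methanol near −27 °C, filter promptly, and use hot 75% ethanol for extraction.

Remove natural isotope contributions from atoms other than each metabolite's own carbons, and express each isotopologue as a fraction of the total. Discard fragments whose controls stray more than 5% from theory. Report how far M+0 falls below the control value, counting only differences larger than both the control error and the variation between vessels. Include serine and methionine fragments without the carboxyl carbon, as these help distinguish direct formate incorporation from recaptured ¹³CO₂.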